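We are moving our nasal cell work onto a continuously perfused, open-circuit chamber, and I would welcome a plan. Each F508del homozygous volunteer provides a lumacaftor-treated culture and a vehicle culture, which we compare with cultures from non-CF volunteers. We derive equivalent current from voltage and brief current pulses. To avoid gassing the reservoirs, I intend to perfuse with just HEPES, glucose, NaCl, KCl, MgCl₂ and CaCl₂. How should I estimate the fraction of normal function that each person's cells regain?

Start by changing the perfusate. Without phosphate, lumacaftor-rescued cultures may show less than half the current they otherwise would, while your non-CF reference holds steady. Recording in open circuit should not remove that bias.

Supply both reservoirs with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄, cut KCl by 4.9 mM, and set pH 7.4 when warm. The apical stream must contain sodium for phosphate to work. Divide each culture's CFTRinh-172-sensitive equivalent current by the non-CF mean in that same perfusate. The evidence is still narrow, so also test a few sister cultures without phosphate.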